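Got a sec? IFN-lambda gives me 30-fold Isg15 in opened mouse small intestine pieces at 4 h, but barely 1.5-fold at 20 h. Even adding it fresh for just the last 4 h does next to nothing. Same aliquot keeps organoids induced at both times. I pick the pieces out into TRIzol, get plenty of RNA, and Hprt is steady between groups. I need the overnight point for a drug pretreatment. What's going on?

Your explants are probably shedding their villi overnight, so the response may be left in the well. IFN-lambda acts mainly on epithelial cells, while the remaining muscle and stroma supply plenty of RNA and Hprt. That also explains why fresh cytokine seems to fail.

- Collect the medium and cold PBS rinses with a wide-bore tip, spin at about 500 g for 5 min at 4°C, and lyse the pellet in TRIzol separately, since the wall would dilute its signal. Compare treated and control pellets within each mouse, matching pieces for Peyer's patches, which can affect villus responses. Shed epithelium may not stay responsive, so check RNA integrity and induction after your late pulse, and whether the drug alters pellet yield.
- Run Epcam and Vil1 on your existing 4 h and 20 h cDNA. A large drop supports epithelial loss, and H&E would confirm it.
- Compare untreated Isg15 Cts too. If the markers hold but baseline Isg15 has risen, endogenous interferon may be masking induction.

If the pellet responds, keep your overnight pretreatment. Otherwise, I'd use your organoids. If you need tissue, dose the mice and stimulate fresh explants for 4 h, or shorten pretreatment to 1 to 2 h. Culturing mucosa up at an air-liquid interface may help, but verify epithelial survival first.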